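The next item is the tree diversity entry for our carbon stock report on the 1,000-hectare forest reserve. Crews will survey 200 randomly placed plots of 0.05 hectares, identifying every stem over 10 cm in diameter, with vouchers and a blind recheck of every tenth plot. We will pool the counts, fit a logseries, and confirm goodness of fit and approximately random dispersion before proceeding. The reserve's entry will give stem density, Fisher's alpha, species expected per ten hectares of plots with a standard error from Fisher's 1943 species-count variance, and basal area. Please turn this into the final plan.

Two hundred plots of 0.05 hectares give us exactly ten hectares, so the expected species count refers to the effort we actually make and needs no extrapolation. It describes scattered plots, as the entry's wording says, and a single ten-hectare block would probably hold fewer species. We are sampling just 1% of the reserve, so a finite population correction would be negligible.

The variance deserves the closest look, because choosing a formula also chooses what we imagine repeating. Fisher's expression, roughly alpha times the natural log of two for large samples, describes resampling one community whose species abundances stay fixed. It would be too small if we meant variation among different forests generated by the same logseries. Our entry concerns this particular reserve, however, so it answers the right question. It also treats the stem total as fixed, whereas ours would vary between surveys, but richness grows only logarithmically with stems and the difference should be slight.

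Small plots sample neighbours together, and clumping within species could make that standard error optimistic. This is a real possibility in trees, but we have many independent locations and already require acceptable dispersion and fit before proceeding. Field identification could merge rare species or split common ones, shifting alpha, which the vouchers and blind rechecks address. The diameter threshold also excludes species that never grow large, but that simply defines the population, and it is the same one used for density and basal area. None of these gives us good reason to add work.

We will go ahead as written, surveying the 200 random plots with vouchers and a blind recheck of every tenth, then pooling the counts and fitting the logseries. Once fit and dispersion are confirmed, we will report stem density, Fisher's alpha, expected species per ten hectares of plots with Fisher's standard error, and basal area for stems over 10 cm.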